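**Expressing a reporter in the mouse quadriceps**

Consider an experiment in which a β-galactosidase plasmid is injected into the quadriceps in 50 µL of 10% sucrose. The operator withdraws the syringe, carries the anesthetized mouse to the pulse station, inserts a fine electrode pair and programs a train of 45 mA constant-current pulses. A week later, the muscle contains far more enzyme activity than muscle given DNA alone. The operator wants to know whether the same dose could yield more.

Most people would first allow longer for the DNA to spread. However, sucrose strengthens the field only while conductance stays low, and that drop fades by nearly half within a minute and completely within about five. Beating injection alone does not show that the gain survived.

Instead, program the stimulator beforehand, allow double the baseline voltage, and pulse immediately after injecting through an electrode-bearing needle. Calculate conductance, G = I/V, before injection and during pulsing; G_baseline/G_pulse estimates the gain. Because these timings are thinly documented, verify them locally at zero, one and five minutes.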